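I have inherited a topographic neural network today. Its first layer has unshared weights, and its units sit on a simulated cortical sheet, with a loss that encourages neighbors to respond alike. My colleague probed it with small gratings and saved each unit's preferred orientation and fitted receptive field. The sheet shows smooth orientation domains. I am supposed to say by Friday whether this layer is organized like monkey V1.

Above all, I must replot every unit at its receptive-field center, colored by orientation and unsmoothed, and look for domains there. The sheet represents cortex only if it is smoothly retinotopic, and making neighbors respond alike does not guarantee that. Distant domains could view the same spot with orthogonal preferences, leaving salt-and-pepper in visual space. I will test whether each orientation class clusters more than it does when I shuffle orientations among the fixed centers. If I can verify smooth retinotopy across the whole layer, the sheet map is fine to use.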